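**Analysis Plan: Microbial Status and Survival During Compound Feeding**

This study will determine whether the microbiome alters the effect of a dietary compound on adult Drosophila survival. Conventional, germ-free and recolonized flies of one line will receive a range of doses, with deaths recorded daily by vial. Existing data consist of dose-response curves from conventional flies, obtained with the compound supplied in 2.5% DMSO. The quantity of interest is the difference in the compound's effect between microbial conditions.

The study will use 0.25% DMSO from the outset. The earlier concentration can itself kill germ-free adults while leaving conventional flies unaffected. Those deaths could exaggerate toxicity, conceal a benefit or imitate microbial detoxification. Retaining 2.5% and adding a solvent-free arm would identify the problem without yielding a usable dose-response curve.

1. Stocks will be prepared at the final dose divided by 0.0025 and added at 250 µL per 100 mL of food. For example, a 200 µM dose will require an 80 mM stock.

2. The most concentrated stock will be inspected for complete dissolution before sterile filtration. If solids remain, we will reduce the highest dose, disperse the compound in food or validate a different vehicle. Any increase in DMSO will require prior testing in germ-free flies.

3. A pilot will compare vehicle and solvent-free food in germ-free flies on the study diet for the full duration. This is necessary because the evidence for 0.25% comes from a single strain and does not establish that it is harmless.

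4. The main experiment will use one solvent level across all doses and conditions. Conventional flies will be tested again at that level, and their earlier curves will be excluded from the comparison.

5. Every microbial condition will have both a vehicle arm and a solvent-free arm. Recolonized flies will not borrow another group's controls, as they may fare worse on the vehicle than even germ-free flies.

6. The sexes will be scored separately throughout, because lethal concentrations can differ roughly twofold in either direction.

7. Control curves will be examined before any dose is interpreted. If vehicle survival falls below solvent-free survival in any condition, the experiment will be repeated with less DMSO.

8. Once the controls agree, each dose's effect will be estimated relative to the vehicle arm of the same condition and sex, accounting for grouping by vial. Differences between these effects will be reported with confidence intervals.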